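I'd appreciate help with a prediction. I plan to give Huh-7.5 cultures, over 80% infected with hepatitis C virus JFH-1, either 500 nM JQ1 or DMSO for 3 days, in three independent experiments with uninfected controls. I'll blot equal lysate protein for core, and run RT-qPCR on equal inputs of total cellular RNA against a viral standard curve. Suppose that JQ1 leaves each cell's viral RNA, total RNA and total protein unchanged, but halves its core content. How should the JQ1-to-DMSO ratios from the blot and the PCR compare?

Each assay divides a viral quantity by a bulk cellular one, so the first question is whether either denominator moves. A hepatoma cell contains very roughly 20 pg of RNA and 200 pg of protein. A thousand viral genomes weigh only about 0.005 pg, and core is likewise a minor part of total protein. Since both totals per cell are stipulated to be unchanged, equal inputs represent equal numbers of cells in the two treatments.

Toxicity deserves consideration, because three days of 500 nM JQ1 can slow growth, and damaged cells may support less virus. Fewer cells, however, would reduce the lysate yield without altering the signal per microgram. To distort the comparison, damage would have to change the contents of the harvested cells or selectively remove infected ones. Those effects would generally shift viral RNA or the bulk totals too, contrary to the premise. Cell counts and viability would help in judging specificity, but they do not change this prediction.

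Saturation is the other possibility. At roughly 100 to 1,000 genomes per cell, 10 ng of RNA represents about 500 cells and 50,000 to 500,000 copies, comfortably within an ordinary standard curve. The blot has a narrower range, and abundant core could saturate the signal and push the ratio towards one. A twofold difference is readily resolved with suitable loading, which a short dilution series of the DMSO lysate would confirm.

The JQ1-to-DMSO ratio should therefore be about 0.5 for core and about 1.0 for viral RNA, with essentially no Cq shift. The blot ratio should be half the PCR ratio. This would indicate less core per viral genome, although it would not distinguish reduced translation from faster degradation or export.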